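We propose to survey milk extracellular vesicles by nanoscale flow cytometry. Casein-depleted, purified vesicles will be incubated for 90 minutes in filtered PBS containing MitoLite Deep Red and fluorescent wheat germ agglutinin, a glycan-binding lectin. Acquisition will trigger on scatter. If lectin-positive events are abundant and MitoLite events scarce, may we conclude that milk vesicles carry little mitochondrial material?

Internal review. This claim rests on one probe staying dark while another coats the same particles. Probes can suppress each other without sharing a target, making something present appear absent.

In nanoparticle tracking, another lectin, concanavalin A, can nearly abolish MitoLite detection when the two are co-incubated, perhaps by limiting access or quenching. Whether wheat germ agglutinin does likewise is only a suspicion, but if so, you would underestimate the MitoLite population and wrongly attribute that to milk.

Settle it by comparing each channel's positive fraction in the mixture with its single stain, at matched concentrations and times. If they agree within replicate variation, keep your method. If MitoLite falls, borrow the remedy for concanavalin A: apply MitoLite first, try an hour in darkness, and add the lectin without washing. Then check both channels against their single stains again.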